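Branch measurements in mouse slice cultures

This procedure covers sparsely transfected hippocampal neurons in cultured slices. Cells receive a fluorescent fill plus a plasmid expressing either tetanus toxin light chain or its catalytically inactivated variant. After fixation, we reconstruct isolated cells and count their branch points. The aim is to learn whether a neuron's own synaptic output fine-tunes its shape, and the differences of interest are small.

1. Include a fill-only condition in every preparation, balancing DNA with empty vector. This step matters most, because an inactivated variant that also changes branching can conceal a small effect. The Drosophila control IMPTNT-V can cause a slight shift and may keep some activity. Support for this is narrow, so our variant needs its own test.

2. Score axons and dendrites separately, and confirm comparable brightness. Pooling can cancel opposing changes, and dim branches get missed.

3. Estimate active minus fill-only, variant minus fill-only, and active minus variant. These give the whole change, the variant's contribution, and the extra effect of the active protein. Use confidence intervals that account for cells sharing an animal.

4. Read variant minus fill-only first. A nonsignificant difference does not establish neutrality, so require an interval that excludes biologically relevant shifts. An intermediate variant means the two-plasmid comparison may be too small. Matching shifts could reflect either remaining activity or nonspecific effects.

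5. Confirm with Kir2.1 before claiming activity dependence, because the light chain may also disturb membrane traffic needed for growth.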